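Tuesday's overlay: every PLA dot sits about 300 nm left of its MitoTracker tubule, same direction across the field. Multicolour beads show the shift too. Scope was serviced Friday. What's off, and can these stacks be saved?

Your colour channels are out of register, most likely because a dichroic, filter cube or camera was moved during Friday's service. The beads show that the shift comes from the microscope, so there is no reason to repeat the PLA. The stacks can almost certainly be saved, because a constant offset is easy to correct.

Before anyone adjusts anything, take z-stacks of 100 or 200 nm multicolour beads with Tuesday's objective, filters, zoom, pixel size and acquisition mode. Collect a few dozen beads covering the centre and corners, and measure the offset between channels in x, y and z. If it is the same everywhere, apply that translation to the PLA channel in Fiji, using TransformJ for subpixel shifts in three dimensions. If it varies towards the edges, fit an affine transform, for example with Chromagnon.

Test the correction on a separate bead field, aiming for a lateral residual below about 50 nm, then apply it unchanged to copies of every affected stack and crop the empty border. Don't align the dots to the tubules themselves, since that would build in the colocalisation you want to measure. Total dot counts stand, but redo anything that used a mitochondrial mask or distance. Some scatter will remain because PLA products are a few hundred nanometres across.

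To locate the fault, image the beads through a single multiband dichroic onto one detector, if your system allows. If the shift disappears, suspect cube seating or alignment between cameras. If it persists on a point scanner, ask the engineer to check laser and pinhole alignment. Also ask whether a stored software registration was reset, as that is the quickest fix.

Send the bead images to the facility and have them warn everyone who has imaged since Friday. If the scope has already been readjusted, use the bead images you have, provided the settings match. Failing that, reimage the slides, which should keep if stored cold and dark.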